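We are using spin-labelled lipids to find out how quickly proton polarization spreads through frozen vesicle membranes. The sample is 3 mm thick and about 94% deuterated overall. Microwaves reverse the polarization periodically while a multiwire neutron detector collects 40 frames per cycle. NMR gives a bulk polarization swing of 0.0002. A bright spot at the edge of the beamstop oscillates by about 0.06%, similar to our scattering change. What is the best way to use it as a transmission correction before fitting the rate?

Your spot varies about thirty times more than the NMR allows. At that thickness and deuteration, ΔT/T ≈ 0.1ΔP, giving 2 × 10⁻⁵ against your 6 × 10⁻⁴. Do not divide by it, because you would write its oscillation into every Q value.

The likely source is a detector response tied to the frame sequence. To check, subtract each bright pixel's cycle mean to get Z, and compute C = (2/40)ΣZ cos(2πk/40) and S = (2/40)ΣZ sin(2πk/40) over frames k. Map atan2(S,C). A true transmission change has one phase everywhere, whereas regular steps between rows point to the detector.

Leaving the frames unnormalized is not enough, because the spot's modulation also travels along its wires into your low-Q data and can distort the rate. Record matched solvent with identical microwave switching, triggering, framing, geometry and beamstop, and count about as well as you did for the vesicles. Calculate C and S from the radial averages of both runs on one scale. Subtract the solvent's values at each Q, keeping both coefficients because the artefact and signal may differ in phase, and then fit.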